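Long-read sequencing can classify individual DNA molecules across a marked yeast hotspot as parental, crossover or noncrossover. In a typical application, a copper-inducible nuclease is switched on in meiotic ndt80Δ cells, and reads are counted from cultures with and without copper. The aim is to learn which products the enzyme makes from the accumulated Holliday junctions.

Accurate counting does not make the untreated culture a valid blank. Breakage continues during arrest, and the nuclease probably consumes young intermediates destined to become noncrossovers, so subtraction can make an unbiased enzyme appear crossover-specific.

Use a Rec104 anchor-away strain. Let junctions accumulate until 80–85% of cells are fully synapsed, then stop breakage with 1 µg/mL rapamycin. Add copper only once both recombinant frequencies plateau, after roughly an hour, as confirmed in a pilot. Divide the subsequent increase in crossover frequency by that in noncrossover frequency. Values near one indicate little or no bias.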